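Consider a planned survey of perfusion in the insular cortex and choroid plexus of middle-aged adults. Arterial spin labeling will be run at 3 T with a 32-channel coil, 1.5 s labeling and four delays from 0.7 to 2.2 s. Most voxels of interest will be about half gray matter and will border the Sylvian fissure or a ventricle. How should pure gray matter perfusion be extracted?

Any answer involves choosing how many components to fit. Choose too few, and those present are distorted to stand in for those missing. Memory researchers meet this when they fit a fixed number of points to the places where remembered dots gather: distinct regions collapse into one misplaced point.

The tempting number here is two, for gray and white matter. However, cerebrospinal fluid (CSF) in the fissure and ventricles carries labeled water, which would be counted as tissue perfusion. Even at these ordinary delays, expect an excess of roughly 10% in cortex and 30% in plexus.

Fit three components. Bring gray matter, white matter and CSF fractions into perfusion space, and subtract a fitted arterial term from the data. At each delay, solve for the three signals over 5×5 voxels, then apply the kinetic model to the gray matter values. Discard the CSF coefficient afterwards, because residual arterial signal makes it unfit for measuring blood–CSF exchange.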